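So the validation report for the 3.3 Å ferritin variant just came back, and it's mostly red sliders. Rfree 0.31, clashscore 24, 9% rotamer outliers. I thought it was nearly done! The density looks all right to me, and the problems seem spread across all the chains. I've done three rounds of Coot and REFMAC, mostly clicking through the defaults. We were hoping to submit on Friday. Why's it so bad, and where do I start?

Most likely the default restraints aren't enough for 3.3 Å, where density can look fine despite poor geometry. Problems across every chain fit that. Rfree 0.31 isn't terrible here, but the clashes and rotamers need fixing.

Check your REFMAC log first. Bond RMSD above about 0.015 Å, or Rwork more than about 0.07 below Rfree, suggests overfitting. Remove unsupported waters and, keeping your free flags and local NCS restraints on, run 40 cycles with ProSMART restraints from a high-resolution ferritin, then 20 with jelly-body at sigma 0.01 instead to relax the model into your data. Keep automatic weighting, which usually gives a better Rfree, and try matrix weights of 0.005, 0.01 and 0.02 only if overfitting persists. Riding hydrogens can relieve clashes but may raise Rfree slightly in REFMAC at this resolution, so run with and without them (MAKE HYDROGEN NO) and keep them if the clashscore clearly improves.

The next suspect is wrong rotamers, which refinement rarely escapes. Fix one chain in Coot using the MolProbity list, an NCS-averaged map, and torsion and Ramachandran restraints. Copy it to the others, then check the contacts and mutation sites. If it differs widely from the parent structure, restarting from that is quicker.

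If clashes persist, try phenix.refine with reference-model restraints and weight optimisation. If both R factors stay high, check the space group and twinning with Xtriage.

Aim for clashscore below 10 and rotamer outliers below 2%, judging by the percentiles for similar resolution. Send it to PDB-REDO today in parallel. Friday is plausible if the first rerun helps substantially, but otherwise take another week.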